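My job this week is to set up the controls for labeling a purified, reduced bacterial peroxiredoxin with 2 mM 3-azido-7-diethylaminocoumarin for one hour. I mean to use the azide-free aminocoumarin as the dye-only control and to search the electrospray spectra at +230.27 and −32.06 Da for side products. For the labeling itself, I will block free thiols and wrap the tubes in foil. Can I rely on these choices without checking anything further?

Yes, those are the right masses to search. Millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin within an hour without copper or alkyne, and the products are assigned as reagent addition minus N₂ and as sulfur loss. Looking only for the full reagent mass would miss both. I just need a window that reaches below the parent, and to keep −32.06 distinct from dehydroalanine at −34.08 Da.

Yes, the aminocoumarin is also a workable default control. It has no azide to confuse with the dye, and it gives no labeling in cells by flow cytometry. I won't claim that it beats the azide in the same assay, since that hasn't been shown.

Blocking and foil are different, because they are only things to try. I have to see them work. I will incubate blocked, alkyne-free protein with 2 mM azide or vehicle, without copper, in my labeling buffer under foil for the whole hour, then desalt and compare masses.

I will adopt the control and search now, and start labeling when that pair shows no new peaks.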